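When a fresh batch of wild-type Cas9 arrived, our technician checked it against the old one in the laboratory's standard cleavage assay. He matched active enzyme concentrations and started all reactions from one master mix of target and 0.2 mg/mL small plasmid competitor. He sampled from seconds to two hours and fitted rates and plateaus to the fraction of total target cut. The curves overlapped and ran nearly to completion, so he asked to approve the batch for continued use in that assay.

Curves like these arise as Cas9 samples PAMs and partial matches on the competitor before finding and cutting its target. Their shape therefore reflects both the enzyme and the surrounding DNA. That becomes a problem when one kind of competitor is used to predict behavior in another. Sheared genomic DNA can depress product yield far below what an equal weight of plasmid allows, even when the early rate looks much the same, and it can abolish detectable cutting by PAM-relaxed enzymes. Such a switch would call for separate dose series.

His reactions all drew on one plasmid master mix, and the approval concerns that very assay. No competitor is standing in for another, so the background is the same for both batches. He also has ample product to fit, and his unscaled plateaus would have revealed a loss of yield.

The review supports his reading. He should file the rates and amplitudes with their uncertainties, note the plasmid lot and concentration, and release the new batch. Further competitor titrations would add nothing to this decision.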